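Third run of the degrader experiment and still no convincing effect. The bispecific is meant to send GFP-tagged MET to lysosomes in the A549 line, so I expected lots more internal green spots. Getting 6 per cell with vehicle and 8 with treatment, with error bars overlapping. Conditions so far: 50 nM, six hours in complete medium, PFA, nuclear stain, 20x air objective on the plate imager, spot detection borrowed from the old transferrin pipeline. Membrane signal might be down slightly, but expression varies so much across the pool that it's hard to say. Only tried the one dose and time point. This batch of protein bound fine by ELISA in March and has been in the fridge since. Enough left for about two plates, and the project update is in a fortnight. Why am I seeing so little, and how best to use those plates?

My best bet is that the assay is missing the effect. GFP is quenched and degraded in lysosomes, so successful delivery may give less green rather than more spots. Without permeabilization it can stay dark even after PFA and neutral buffer, possibly from residual acidity. A 20x objective and transferrin settings also merge perinuclear lysosomes, and variable expression hides surface loss.

If you kept a fixed plate, image it, add 0.25 mg/mL saponin in neutral PBS for 20 minutes, and reimage at identical settings. This costs no protein, and a greater gain in spots in treated wells than vehicle suggests masked delivery. It cannot restore digested GFP.

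Next come dose and timing, since bispecifics can lose activity at high concentrations, and then deterioration in storage. Before using either plate, repeat the ELISA for both arms, check for aggregates, and confirm that your cells express the targeting receptor.

- Use plate one to measure MET loss. Try vehicle and 0.5, 5, 50 and 200 nM at 2, 6 and 24 hours in triplicate. Stain unpermeabilized cells with a noncompeting MET antibody, then measure median surface signal and total GFP across thousands of cells. HGF at 50 ng/mL is your positive control.
- Use plate two to test the route. Repeat the best condition with and without 100 nM bafilomycin for up to six hours, or leupeptin plus E-64d for longer. Permeabilize as above, stain for GFP and LAMP1, and measure the fraction of each cell's GFP signal inside the LAMP1 mask, at 40x if possible.

Reserve enough protein for a MET western blot, including parental A549 cells in case overexpression saturates the pathway. MET loss that the inhibitor reverses would make a convincing update.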